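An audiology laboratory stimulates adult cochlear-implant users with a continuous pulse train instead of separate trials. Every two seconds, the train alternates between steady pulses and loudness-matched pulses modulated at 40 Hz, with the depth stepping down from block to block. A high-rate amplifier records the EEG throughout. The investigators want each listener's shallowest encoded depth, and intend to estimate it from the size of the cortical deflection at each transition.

Test the 40-Hz steady-state response within the modulated stretches. In implant users, the transition response usually vanishes below full depth even when modulation is still encoded, so fitting its growth gives inflated or indeterminate thresholds.

Using the mastoid opposite the implant, interpolate across pulse artifacts before filtering. Because residual artifact can pass significance tests, also record full-depth modulation at 34, 37, 40 and 43 Hz. The slope of unwrapped phase lag, in degrees per hertz, divided by 360 should give 0.030–0.050 seconds, whereas artifact gives nearly zero. Then apply Hotelling's T² to each depth's 40-Hz Fourier coefficients. The shallowest significant depth is an upper bound on encoding threshold.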